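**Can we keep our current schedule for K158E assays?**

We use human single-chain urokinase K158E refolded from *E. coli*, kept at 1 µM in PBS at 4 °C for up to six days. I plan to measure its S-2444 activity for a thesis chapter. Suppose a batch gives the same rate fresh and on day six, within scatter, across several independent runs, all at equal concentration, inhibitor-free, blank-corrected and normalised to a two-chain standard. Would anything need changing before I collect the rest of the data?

No, on those readings your schedule can stay.

Storage becomes a problem when it adds activity that you then credit to uncleaved protein. Refolded human wild type, left for a month at 4 °C and 1–3 µM without inhibitor, gains about tenfold as two-chain enzyme activates the precursor. K158E shows a slight rise in measured activity over such a period as well. That is why the default for intrinsic measurements is to store either protein with 10 mM benzamidine and remove it just before use.

However, the agreement between your fresh and six-day rates answers the question for your own conditions. You have matched the concentrations, there is no inhibitor to hide a gain, the standard accounts for differences between assay days, and the independent runs show the scatter. Inflation from storage would appear as a rise beyond that scatter. With no such rise, your six days add no detectable activity.

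Go ahead as follows:

1. Keep the mutant at 1 µM in PBS at 4 °C, and use it within the six days that your comparison covers.
2. Use the same assay conditions throughout. A suitable choice is 100 nM protein with 50 µM S-2444 at pH 7.4 and 37 °C.
3. Include a blank and the two-chain standard in each run.
4. Subtract the blank rate from both the sample and the standard, then divide the corrected sample rate by the corrected standard rate.
5. Repeat independently, and give the mean with its scatter.
6. Describe any signal as an upper limit on the zymogen's own activity, because even fresh protein could carry a trace of active enzyme.

Put the fresh and stored comparison in your methods section, and collect the remaining data on your existing schedule.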